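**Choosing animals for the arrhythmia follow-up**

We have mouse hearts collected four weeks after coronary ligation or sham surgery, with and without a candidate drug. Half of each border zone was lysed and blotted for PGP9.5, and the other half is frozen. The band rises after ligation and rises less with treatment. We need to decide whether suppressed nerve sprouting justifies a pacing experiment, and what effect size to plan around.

Establish that the nerves changed before planning around them. PGP9.5 is UCHL1, which cardiomyocytes also make. They supply roughly three quarters of it in healthy mouse myocardium and drive its rise after infarction, so the drug could shrink this band without affecting any axons. That share rests on limited evidence, and checking it requires denervated or cell-specific knockout tissue.

1. Cryosection and post-fix one frozen piece, because freezing may have damaged the fibers.
2. Stain matched border regions for PGP9.5, cardiac troponin T and tyrosine hydroxylase, so that muscle and sympathetic axons can be distinguished.
3. Threshold against myocyte staining in each group and keep only fiber-shaped profiles outside myocytes. Overall brightness would repeat the blot's mistake.
4. Divide fiber area by myocardial area, average per heart, and normalize to the sham mean. Record myocyte size, since hypertrophy spreads fibers apart.
5. Base the follow-up on those densities and their variation between hearts, provided tyrosine hydroxylase agrees. If only the band changed, you have an effect on total myocardial UCHL1, and the sprouting rationale is unsupported.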